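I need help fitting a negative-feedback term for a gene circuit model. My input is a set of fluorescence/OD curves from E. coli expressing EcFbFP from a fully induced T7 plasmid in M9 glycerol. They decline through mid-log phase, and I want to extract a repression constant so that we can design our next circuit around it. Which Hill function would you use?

What stands out is heavily expressed EcFbFP in minimal glycerol. Its signal can decline without any repression, owing partly to degradation and possibly to scarce flavin, so your constant could describe feedback that doesn't exist.

Before fitting, repeat the time course with iLOV and a GFP benchmark, matching promoter, plasmid, host, medium and induction, with good aeration. Subtract nonexpressing cells' fluorescence/OD and compare the exponential-phase trends. If both are flat, drop the feedback term. If they fall together, model those new curves. If they disagree, credit the promoter only with what GFP supports.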